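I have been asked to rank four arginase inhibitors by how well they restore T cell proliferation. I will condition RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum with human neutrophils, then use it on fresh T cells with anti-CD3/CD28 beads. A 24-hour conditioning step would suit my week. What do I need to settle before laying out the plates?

I need suppression to reverse. At 24 hours arginase is active, but the supernatant already boosts proliferation and blocking the enzyme adds nothing. Arginine depletion suppresses at 48 to 72 hours. I will compare all three times at 2.5 million neutrophils/ml, with and without 1 mM nor-NOHA from the start. Rescue can far exceed unconditioned medium, so I must not cap it there. Once I confirm suppression at 72 hours, I will titrate each compound from the beginning of conditioning, include drug-only controls, and rank by the concentration giving half-maximal rescue.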